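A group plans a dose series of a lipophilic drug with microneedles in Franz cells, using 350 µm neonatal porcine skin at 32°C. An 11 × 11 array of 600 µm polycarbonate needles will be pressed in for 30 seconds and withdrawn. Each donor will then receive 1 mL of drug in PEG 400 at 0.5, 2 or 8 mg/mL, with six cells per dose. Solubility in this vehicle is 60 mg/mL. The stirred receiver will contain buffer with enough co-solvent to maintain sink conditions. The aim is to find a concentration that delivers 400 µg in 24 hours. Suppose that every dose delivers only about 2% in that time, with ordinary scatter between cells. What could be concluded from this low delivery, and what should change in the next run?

Two percent sounds like failure, but our target is a mass. The donors hold 500, 2,000 and 8,000 µg, so multiplying by 0.02 gives 10, 40 and 160 µg delivered. A constant percentage means delivery is proportional to concentration, as we'd expect for passive diffusion.

Are we hitting a ceiling? The donor keeps nearly all its drug, the receiver is a sink, and a saturated pathway would give a falling percentage as the dose rose. Our top dose is also only 8/60, or 13%, of saturation. PEG 400 holds this drug comfortably, so we have used little of the available driving force.

Could the needles have failed, or the holes closed? Needles of 600 µm exceed the 350 µm skin thickness, although skin deflection reduces penetration, so channels could be either shallow or right through. Ordinary scatter argues against erratic insertion but can't exclude a consistent fault. Without untreated skin we can't say what the needles contribute. A long lag or retention in the skin could also lower delivery, but both are already included in our 24-hour figure.

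The deciding comparison is the concentration we need against what dissolves. At 2%, delivering 400 µg takes 400/0.02 = 20,000 µg in our 1 mL, or 20 mg/mL, a third of solubility. The fraction would have to fall to 400/60,000, about 0.7%, before the target became unreachable in solution. That is a useful margin for a modest extrapolation.

The main risk is that PEG draws water from the receiver through the punctures, lowering solubility and perhaps precipitating drug at higher loadings. Proportionality up to 8 mg/mL is reassuring but doesn't rule that out.

So we'd conclude that the doses were too low, and change only the concentrations, to 10, 20 and 40 mg/mL, checking the donors for crystals at the end. We'd expect about 20 µg per mg/mL, hence 200, 400 and 800 µg. I'm fairly confident this brackets the target, though less sure of the top value.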